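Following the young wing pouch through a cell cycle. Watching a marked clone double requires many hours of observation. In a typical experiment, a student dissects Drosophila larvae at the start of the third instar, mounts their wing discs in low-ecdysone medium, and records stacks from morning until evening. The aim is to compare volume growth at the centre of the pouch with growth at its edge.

For such long cultures, supplement the medium with about 8.3 ng/ml adenosine deaminase. This enzyme clears extracellular adenosine, a brake on fly cell proliferation that the larva normally removes. Without it, young explants may retain their shape while slowing, making both regional rates too low. Test it before adding insulin or inferring a built-in growth limit. The juvenile hormone analogue methoprene reportedly does not help. Because neither the size of the benefit nor the ideal dose is established, compare late volume growth and mitoses in siblings given enzyme or vehicle from dissection.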